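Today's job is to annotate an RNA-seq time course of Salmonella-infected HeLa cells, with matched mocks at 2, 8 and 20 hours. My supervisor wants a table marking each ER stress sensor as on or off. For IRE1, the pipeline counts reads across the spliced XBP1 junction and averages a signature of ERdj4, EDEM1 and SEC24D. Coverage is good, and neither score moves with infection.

My two scores are really one piece of evidence, since all three genes depend on spliced XBP1. Junction reads appear only after RTCB ligates what IRE1 has cut. If infection lowers RTCB, both scores could stay flat while phosphorylated IRE1 drives JNK through TRAF2. Deeper sequencing would not reveal that. I'll enter "undetermined" and give kinase signalling and splicing their own columns.

Filling the kinase column takes protein. I'll request a repeat harvested with phosphatase inhibitors at 1, 4, 8 and 20 hours. The first harvest matters because phosphorylation can be strongest early. From phospho-Ser724 and total IRE1 blots, I'll calculate (infected phospho/total) ÷ (same-hour mock phospho/total). A reproducible rise beyond replicate scatter earns an "on".

The same lysates should be probed for RTCB and phospho/total JNK. Two independent IRE1 siRNAs will verify the band and test whether JNK activation needs IRE1. Low RTCB would suggest why the junction reads stay flat, without proving it.

Findings vary between groups, so I want those blots before claiming our cultures behave this way.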